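Does the material that reaches an instrument still represent your sample? When a sugar-coated protein is purified with an antibody that recognises its shape, only some molecules are caught. Their sugar attachment sites can be more fully occupied than those of the whole population, possibly because molecules lacking sugars fold badly and escape capture.

Microbiologists face something similar when they rinse roots before counting the bacteria on them. Thick growth of clumping strains breaks away, and excellent colonizers receive mediocre scores. In both cases, preparation selects on a property that varies within the target.

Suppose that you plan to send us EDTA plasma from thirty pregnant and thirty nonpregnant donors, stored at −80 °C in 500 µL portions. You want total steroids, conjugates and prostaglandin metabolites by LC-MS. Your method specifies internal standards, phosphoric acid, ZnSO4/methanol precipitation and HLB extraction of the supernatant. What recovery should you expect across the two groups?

Your method also sorts molecules by what they cling to, and so can favour some over others. The supernatant is like the antibody's catch, while the protein pellet is like the growth rinsed from the root. Expect incomplete recovery of some analytes. Pregnancy raises steroid-binding proteins, so we would also suspect unequal losses, which could understate a rise if freshly added standards don't bind as native hormones do. Neither comparison tells you what the acid will do. Although intended to release analytes, it can actually lower their recovery.

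We recommend replacing it with proteinase K, which improves recovery, probably by dismantling the protein that would trap them. After the standards, add enzyme to 0.4 mg/mL and CaCl2 to 5 mM, and shake for 15 minutes at 37 °C. Follow with 250 µL of 0.1 M ZnSO4 and 500 µL of cold methanol, then shake and centrifuge cold. Mix 750 µL of supernatant with 450 µL of water to load HLB at 25% methanol. Send us a spare pool from each group so that we can compare endogenous yields with and without digestion.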